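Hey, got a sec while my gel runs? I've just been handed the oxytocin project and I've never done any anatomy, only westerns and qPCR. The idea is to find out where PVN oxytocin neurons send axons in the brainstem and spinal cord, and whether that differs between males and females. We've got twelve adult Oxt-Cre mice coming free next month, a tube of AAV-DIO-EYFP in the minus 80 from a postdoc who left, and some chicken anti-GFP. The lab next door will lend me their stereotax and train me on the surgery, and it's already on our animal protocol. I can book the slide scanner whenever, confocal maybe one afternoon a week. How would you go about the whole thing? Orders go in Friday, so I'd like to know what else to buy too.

I'd pilot two mice, then run five per sex. Check the virus's serotype, titer and freeze-thaw history, replacing it if doubtful. Inject 200 nl per side, starting around AP -0.8, ML ±0.25, DV -4.8 mm from bregma. Include a Cre-negative control.

After four to six weeks, perfuse with 4% PFA, postfix brain and cord overnight, cryoprotect, and cut 40 µm sections. Confirm PVN targeting with oxytocin costaining, then stain every fourth section with anti-GFP (1:1000) and anti-oxytocin, since DIO vectors can label a few non-oxytocin axons even when cell bodies look specific.

Scan everything, especially the dorsal vagal complex and thoracic and lumbosacral cord, saving confocal for boutons and confirming that oxytocin follows the EYFP fibers in each target. Genuine axons can stain weakly, so report EYFP-only fibers as unconfirmed. Measure axon density blind, normalized to labeled PVN cells. Five per sex will reveal only large differences.

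Order rabbit anti-oxytocin, anti-chicken 488 and anti-rabbit 647 secondaries, donkey serum, Triton, PFA, sucrose, OCT, slides, DAPI mountant, glass capillaries and analgesics. Book a cryostat too.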